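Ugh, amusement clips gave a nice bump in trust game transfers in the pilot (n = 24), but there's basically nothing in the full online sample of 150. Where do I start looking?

My best bet is that the pilot overestimated the effect. If those 24 people were split into two groups, the uncertainty was roughly 0.8 standard deviations either way, so a nice bump could easily be chance. Still, look at the amusement ratings first, because they tell you whether the online study gave the idea a fair test.

1. If amusement barely differs between groups, the induction failed. Check viewing times, playback errors and whether the right clips were served. Next time, require a sound check, disable skipping, ask a content question and pretest the clips on the same pool.

2. If amusement rose but the transfer came several minutes later, it may have worn off. Move the instructions and practice before the film, and put the decision straight after it.

3. If mood and timing look fine, plot the transfers and check comprehension. Piles at zero, half and everything are normal, but near-identical responses or many failed questions suggest the game wasn't working. Online participants may also doubt that their partner exists, so use real matching and a meaningful bonus, and ask what they believed.

4. If all of that holds up, the effect is probably small or absent. With 75 per group, you had 80% power for about d = 0.46, so check which effects your confidence interval still allows.

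Before changing anything, verify the condition labels against a few raw records. Keep the full randomised comparison as your main result and label any new exclusions as exploratory. In particular, don't keep only the people who felt amused, since that breaks the randomisation.

For another attempt, pretest the induction with about 25 people per group, then preregister around 175 per group to detect d = 0.3. A baseline transfer without feedback, used as a covariate, can reduce that number. If the clips won't work online, move to supervised sessions. If they already worked, the null is worth writing up.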